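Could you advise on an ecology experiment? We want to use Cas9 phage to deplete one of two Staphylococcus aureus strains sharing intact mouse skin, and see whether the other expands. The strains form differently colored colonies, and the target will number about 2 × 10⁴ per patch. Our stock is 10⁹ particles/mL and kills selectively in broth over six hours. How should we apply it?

Your removal step needs hours of work from cells on an exposed surface. Whenever cells must make their own lethal agent, anything that idles them can spare them, and loss of water probably does so.

Your target has to express Cas9 and its guide, yet a small liquid dose dries in around 15 minutes. If the target survives, its rival has no vacancy to fill, and you might decide that they don't compete.

Use a hydrogel. Phage in plain liquid can fail to kill on skin even at 500 particles per cell, and waiting for adsorption may not rescue it. Stir 10 µL of stock gently into 40 µL of sterile gel that harms neither strain nor the phage. Give controls non-targeting phage in identical gel, since moisture itself can alter growth. Coat the whole patch, leave it wet, and check in a pilot that it stays so for six hours.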